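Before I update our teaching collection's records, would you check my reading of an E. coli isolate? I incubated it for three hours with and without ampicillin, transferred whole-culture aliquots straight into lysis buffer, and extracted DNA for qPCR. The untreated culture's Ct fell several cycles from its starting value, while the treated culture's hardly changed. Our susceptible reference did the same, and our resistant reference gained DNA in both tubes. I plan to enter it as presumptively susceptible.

Go ahead with that entry. A weak signal after ampicillin can mislead when cells are treated with PMAxx and Gram-negative enhancer, which together can block amplification even from resistant E. coli. Your aliquots went directly into lysis buffer, so there was no dye step to suppress the signal. The Ct values reflect total target DNA, and the ordinary reading applies: the isolate multiplied without ampicillin and was inhibited with it. Your references support that interpretation. Record the drug concentration, incubation time and Ct values beside the presumptive call.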